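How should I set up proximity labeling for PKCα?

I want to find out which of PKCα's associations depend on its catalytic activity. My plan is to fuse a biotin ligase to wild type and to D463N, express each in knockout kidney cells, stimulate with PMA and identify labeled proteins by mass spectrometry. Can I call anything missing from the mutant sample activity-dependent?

No, because a neighbor could disappear when the mutant loses something besides catalysis. In U87MG glioma cells, overexpressed D463N stays detergent-soluble and responds slowly to activation, while the equally inactive D463H is handled like wild type. The much weaker ATP binding of D463N is the likely cause. Not every lab gets the same results, and your fusions and cells are different, so treat this as something to check.

Build a D463H fusion too. Express all three at the same, near-endogenous protein level, with a ligase-only control. Before the mass spectrometry, give 500 nM PMA for 0, 4 and 24 hours, and blot for dephosphorylation, degradation and partitioning in 1% Triton X-100.

An association retained by either mutant can form without catalysis, although labeling above wild type could reflect a gain of function. One lost with both is a candidate for follow-up. Rank your hits mainly by the mutant that is regulated like wild type, and leave proteins lost only with D463N off the activity-dependent list.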